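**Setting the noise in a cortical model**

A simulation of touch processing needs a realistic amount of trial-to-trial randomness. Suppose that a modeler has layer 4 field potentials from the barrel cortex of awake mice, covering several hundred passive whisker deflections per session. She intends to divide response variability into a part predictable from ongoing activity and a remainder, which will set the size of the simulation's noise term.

Such responses arise on a background of shifting waking states, whose spectra differ well above 5 Hz. The customary synchronization index, power(1–5 Hz)/power(1–50 Hz), comes from anesthesia and can miss about a third of the predictable variance, inflating the noise term. Fit the numerator for each session, trying several lower edges from 1 Hz and upper edges from 5 to at least 40 Hz. Predict responses from this ratio and onset voltage, choosing the band by cross-validation. Estimate noise from residuals on untouched trials, and state the band.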